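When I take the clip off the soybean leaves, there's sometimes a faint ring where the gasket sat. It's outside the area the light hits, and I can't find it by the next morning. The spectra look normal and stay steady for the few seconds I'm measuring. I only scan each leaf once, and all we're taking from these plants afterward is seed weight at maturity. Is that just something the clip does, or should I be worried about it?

That's just something the clip does, and I wouldn't worry about it. The gasket presses lightly on the leaf and flattens the hairs, which shows up readily on soybean. A faint ring that has gone by morning indicates a temporary impression, since crushed tissue would stay marked or turn brown.

Your measurements should be fine too. The ring is outside the area you're measuring, and steady spectra suggest the lamp isn't appreciably heating or drying the leaf in those few seconds. Because you scan each leaf only once, there's no later reading for it to affect, and a passing mark on part of one leaflet won't make a measurable difference to seed weight.

I'd carry on as you are. Ease the clip shut, support the cable so that it doesn't pull on the petiole, and open the jaws fully before moving away. An occasional wipe of the gasket keeps grit from scratching the leaves. You may notice the ring more on young leaves or very turgid ones early in the day, which is also normal.

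Only if rings start lasting for days or turning brown would I change anything, and then reducing the spring tension or fitting a fresh foam gasket should be enough.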